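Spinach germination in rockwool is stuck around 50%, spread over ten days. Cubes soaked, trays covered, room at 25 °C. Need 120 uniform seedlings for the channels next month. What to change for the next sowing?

Germinate them cooler. Spinach becomes slow and patchy at 25 °C, and covered trays under lights can run several degrees above the room. Aim for 15 to 18 °C in an incubator or cool cellar, with no light needed until shoots appear.

The next suspect is waterlogging, because a wet seed coat starves the embryo of oxygen. Soak the cubes at pH 5.5 to 6, shake out the excess, sow about 1 cm deep and leave no standing water. Vent the covers and remove them at first emergence. Old seed is the third possibility.

To separate these, put 50 seeds on barely damp paper somewhere cool and 50 in your current room for a week. If only the cool set does well, it's temperature. If both do well, the cubes were too wet or overheated under the covers. If neither does, buy fresh seed, preferably primed.

For 120 matching plants, start about 300 seeds on damp paper in the cool, two weeks or so before transplanting. Check daily and move those with 1 to 2 mm of root into cubes, filling about 160 so you can choose the best. Early sprouters can wait a few days on damp paper in the fridge. If you have nowhere cool, give the moist seed five to seven days in the fridge before sowing.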